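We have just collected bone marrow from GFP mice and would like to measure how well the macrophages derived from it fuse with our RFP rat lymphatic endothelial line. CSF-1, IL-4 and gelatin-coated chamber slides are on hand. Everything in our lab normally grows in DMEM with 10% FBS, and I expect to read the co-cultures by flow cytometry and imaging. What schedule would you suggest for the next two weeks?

Plan for the last five days to be serum-free. Your usual medium supports growth but permits very little fusion, whereas without FBS you can hope for around one double-positive in ten RFP cells.

First mature the marrow with three days of CSF-1, followed by three of CSF-1 and IL-4, each at 10 ng/mL. Combine it 1:1 with the endothelial cells, close enough to touch, and allow one night in 10% FBS.

Then make the crucial switch. Rinse three times with DPBS free of calcium and magnesium, and add low-glucose DMEM containing 1% low-endotoxin, fatty-acid-free BSA. Omit serum and growth factors, even if acidification forces a partial medium change. Leave a control set in FBS, which also checks whether your line responds, since the evidence rests on a single endothelial line.

Read sister wells daily, scoring the percentage of live, single RFP cells that also carry GFP. Use monocultures mixed at harvest for background and starved monocultures for viability. On your slides, distinguish fusion from engulfment by requiring diffuse dual fluorescence and multiple intact nuclei.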